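You see a tight cluster on a cytometry plot, positive for the Rorc reporter and negative for T cell receptor, and you think that it's all innate lymphoid cells. Much of it may be T cells. They share the reporter, and some show too little receptor to be excluded. You need CD5 staining to uncover them.

You can make a related mistake in rat spleen by calling CD4-positive lymphocytes T cells. Mouse B cells lack CD4, but most B cells in the rat's marginal zone have it, and they pad the total. In both examples, a familiar rule admits a population that nobody allowed for.

Take that thought to the embryo.

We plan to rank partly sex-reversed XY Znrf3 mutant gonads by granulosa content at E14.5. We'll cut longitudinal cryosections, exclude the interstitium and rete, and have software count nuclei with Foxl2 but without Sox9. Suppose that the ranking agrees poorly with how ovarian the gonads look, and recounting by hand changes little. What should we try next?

Our rule comes from ordinary gonads, and these contain a different mixture of cells, so careful counting may just include the wrong ones more precisely. Foxl2 is our reporter, or our CD4. Cutting out the rete is our leaky receptor gate. What gets through is the supporting-like cell, making granulosa content look too high and possibly upsetting the ranking.

In these mutants, supporting-like cells increase greatly, take on ovarian expression and appear to extend into the poles. So stain Pax8 together with Foxl2 and Sox9, and use Nr5a1 to outline the somatic tissue. Don't reject only the bright Pax8 cells, because those with most Foxl2 have least Pax8. Put the threshold just above negative-control background, and tally double positives separately.

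Here we're worse off than the immunologists, for no known marker makes a clean division. Call what remains candidate granulosa cells, and sequence single cells from individual gonads, with matched controls, before claiming true proportions.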